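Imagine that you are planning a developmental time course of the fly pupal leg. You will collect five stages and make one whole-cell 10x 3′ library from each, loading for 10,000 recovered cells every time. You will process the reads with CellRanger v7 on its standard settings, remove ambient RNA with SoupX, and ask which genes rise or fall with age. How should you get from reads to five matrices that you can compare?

The detail to notice is that CellRanger's standard settings will decide what SoupX treats as a cell. In this tissue, version 7 routinely calls more cells than loading predicts. In some libraries, the extra low-UMI barcodes push the contamination estimate up. The rise can be severalfold, although the evidence for that size is thin. If SoupX subtracts too much at just one stage, you could mistake the result for development.

So take each stage separately. First, draw a histogram of log UMIs per called barcode, and look for two peaks. Next, run SoupX on the default calls, and again on the top 10,000, 11,000 and 12,000 barcodes. Then ask whether the barcodes you left out have markers of their own. You need that answer because a cap would also discard any real RNA-poor cells among them.

Now read the estimates. If they are low throughout, SoupX needs no cap. If they are high throughout, look into real contamination or the markers used for estimation. If they fall but the omitted barcodes have distinct markers, first try keeping those barcodes and estimating from confident cells. If they fall and level off, and there are no distinct markers, cap the calls.

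To do that, rerun `cellranger count` with `--force-cells=12000`. Why go 20% over? Expected recovery is not a ceiling, and barcodes that pass basic quality filters can exceed it by about a third. Draw the histogram again. You want the low peak smaller but still there, so if it has gone, try 14,000.

A workable way to finish is to cut at the trough between that library's peaks, then remove cells with fewer than 450 genes or more than 10% mitochondrial reads. Correct each stage using the estimate from the calls you settled on, and then compare your time points.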